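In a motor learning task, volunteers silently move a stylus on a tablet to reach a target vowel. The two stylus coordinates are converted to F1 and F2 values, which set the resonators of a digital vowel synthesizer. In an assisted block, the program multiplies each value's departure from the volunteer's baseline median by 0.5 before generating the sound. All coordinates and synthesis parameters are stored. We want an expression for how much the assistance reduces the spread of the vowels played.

Let x be a formant value specified by the stylus, m its baseline median and g the multiplier. The formant played is y = m + g(x − m) + e, where e is any error in delivering it. If e is uncorrelated with x, then

Var(y) = g² Var(x) + Var(e),

and therefore

SD(y) / SD(x) = sqrt(g² + Var(e) / Var(x)).

The second term matters when a device must estimate formants from a live voice and filter them to new positions. Those errors can be comparable to natural variation, so the ratio stays well above zero as g approaches zero. The gain must then be chosen by measuring the output audio.

Here, nobody speaks. The program knows x exactly and builds the sound directly from the resulting numbers, so there is no formant to estimate or existing resonance to cancel. The error amounts to numerical rounding, leaving

SD(y) / SD(x) = g = 0.5.

Use the stored parameters, and report that assistance halves each formant's standard deviation in hertz, relative to what the same movements would have generated unassisted.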